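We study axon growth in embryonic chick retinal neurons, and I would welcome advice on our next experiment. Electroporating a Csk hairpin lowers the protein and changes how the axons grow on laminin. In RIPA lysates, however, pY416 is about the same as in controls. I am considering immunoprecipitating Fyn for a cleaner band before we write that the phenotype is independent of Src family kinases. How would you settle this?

The enzyme you depleted works mainly at the plasma membrane, but your lysate samples the whole neuron. Fyn in internal compartments may never have been under much Csk control, and its signal could conceal a local rise. Immunoprecipitation would collect both pools again. Enrich for kinase bound to surface proteins instead.

Start with paired live cultures. Give them 0.5 mg/mL sulfo-NHS-biotin in PBS, rocking for 30 minutes at 4°C, and stop the reaction with two rinses of 50 mM glycine in PBS.

Replace RIPA with 1% Triton X-100, 150 mM NaCl and 20 mM Tris pH 7.5, plus EDTA-free protease and phosphatase inhibitors. Everything depends on gentle extraction, because the label never reaches the kinases and SDS can strip them from their partners. After an hour on ice, sonicate and centrifuge for five minutes at 5,000 × g and 4°C.

Set aside input, then rotate the remaining supernatant with streptavidin-Sepharose for an hour at 4°C. Wash thoroughly in 50 mM Tris, 150 mM NaCl and 2 M urea. Boil both fractions for five minutes in SDS sample buffer containing 100 mM DTT, and probe them for pY416 on a shared membrane, using constant proportions below saturation.

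Divide bead signal by input signal, then divide the knockdown value by its paired control. Compare these fold changes with one by t test across independent preparations. Inspect the separate signals too. A stronger bead band over steady input points to local activation, though it cannot tell you which family member responded.

Check background with unlabeled cells, leakage with a cytosolic marker, capture with a streptavidin blot, and recruitment with total Src and Fyn. Don't normalize to N-cadherin or L1-CAM, which active kinase can increase at the surface.

I am extrapolating from limited evidence in mouse cortical cultures, so first confirm that you recover chick kinase above background, and use that pilot to plan replicates.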